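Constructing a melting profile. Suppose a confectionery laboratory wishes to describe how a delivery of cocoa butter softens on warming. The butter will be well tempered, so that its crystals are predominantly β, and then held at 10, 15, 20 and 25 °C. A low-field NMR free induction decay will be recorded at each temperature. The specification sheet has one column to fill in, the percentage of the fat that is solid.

Before choosing a model, decide which of its outputs will be used. The customary three-term fit has a known weakness in cocoa butter rich in β or β′. It attributes roughly a fifth of the signal to α crystals that diffraction does not find, and at about one-third solids it may misidentify the main form. An analyst who needs those quantities should add a CPMG echo train and fit restricted distributions.

This specification asks only for total solids. The error transfers signal from one crystal form to another, so it cancels when the forms are added. The simple and distribution fits give totals within about 2 percentage points of each other, and the simple one is appropriate here.

1. Fill the tubes to the height recommended for the probe, and give them all the same tempering treatment.

2. Equilibrate each tube at its measuring temperature. Transfer it quickly so that it neither warms nor cools appreciably.

3. Record about 100 µs of decay, allowing full relaxation between scans and excluding points within the receiver dead time.

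4. Fit S(t) = a·exp[−½(t/T)²] + b·exp[−½(Bt)²]·sin(At)/(At) + L(t). Fix A at 0.2 µs⁻¹ and use the laboratory's normal settings for the widths T and B. The liquid term L(t) decays very little over this interval, and its initial amplitude is c.

5. Inspect the fitted curve against the data, as with any routine measurement.

6. Calculate percentage solids as 100(a + b)/(a + b + c). For illustration, amplitudes of 20, 55 and 25 would give 75% solids. The first of those amplitudes would not establish that the butter contained α.

7. Average replicate tubes and plot the result against temperature.

Leave the separate values of a and b off the sheet, and enter the total from the three-term fit at each temperature.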